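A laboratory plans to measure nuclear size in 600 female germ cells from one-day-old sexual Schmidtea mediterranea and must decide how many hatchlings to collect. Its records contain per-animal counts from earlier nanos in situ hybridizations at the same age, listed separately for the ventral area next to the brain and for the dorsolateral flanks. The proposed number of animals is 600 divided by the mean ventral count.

The ventral counts were made next to the brain with a single probe. In that location, many cells truly express nanos but lack piwi-1 and are probably somatic, although their identity is unconfirmed.

Let N be the mean number of nanos-positive cells in a region, G the number also expressing piwi-1, and S the number without it. Then N = G + S. Defining f = G/N gives the germ cell count as G = fN. Since S reflects real expression, neither cleaner staining nor more animals will remove it.

At one day old, f is about 1.0 dorsolaterally, so male counts stand. Anteroventrally it is about 0.4, so N overstates G by 1/0.4 = 2.5. It follows that:

Hatchlings needed = 600/(fN) ≈ 1,500/N.

The proposed collection would supply only about 240 of the 600 cells.

The same reasoning determines the probes. Using piwi-1 alone gives G plus neoblasts. Requiring klf4l gives a little over half of female G. Accepting either klf4l or nanos returns N, because klf4l-positive cells essentially all express nanos. Isolating G takes nanos and piwi-1 together.

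To obtain f, proceed as follows.

1. Label both transcripts in separate channels, with DAPI, in age-matched hatchlings.
2. Acquire confocal stacks and treat the two regions separately, omitting the eyes.
3. Call each channel independently, and assign a cell to G only when both signals enclose one nucleus in a single section. Projections can merge it with an adjacent neoblast.
4. Verify that neoblasts at that depth and nearly all dorsolateral nanos-positive cells show piwi-1. Weak detection falsely moves cells from G to S.
5. Record G and S per animal, calculate G/(G + S), and estimate its uncertainty across animals.

Without this measurement, 0.4 provides only a provisional estimate. It has a narrow evidence base and does not extend to other ages, asexual animals or other species. The nuclei finally measured must also belong to double-positive cells.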